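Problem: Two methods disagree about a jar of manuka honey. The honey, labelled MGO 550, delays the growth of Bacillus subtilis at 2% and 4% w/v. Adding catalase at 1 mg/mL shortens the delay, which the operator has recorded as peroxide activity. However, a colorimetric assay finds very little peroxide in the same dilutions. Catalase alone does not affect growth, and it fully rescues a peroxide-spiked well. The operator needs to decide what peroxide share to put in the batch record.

The telling detail is the label's 550 mg/kg of methylglyoxal (MGO). Catalase can shorten the delay caused by MGO alone, so both observations may be correct, and crediting the whole rescue to the honey's peroxide may overstate it. Neither existing control contains MGO, so neither tests this. The mechanism is unproven and there is no established correction factor, so measure the effect.

1. Make artificial honey containing 550 mg/kg MGO, or the jar's measured content if available. Dilute it and the manuka identically across 1–32% w/v, adding intermediate doses around 2–4%. Run both with and without catalase. This comparison matters most.

2. Retain untreated, sugar-only and catalase-only wells. Use the lowest catalase dose that clears a peroxide spike in honey, and test the same mass of albumin. Rescue by albumin points toward protein binding.

3. Start replicates at about 1,000 cells/mL and follow them for 24 hours. Delayed cultures usually reach normal density, so use timing as the readout.

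4. Interpolate when each well reaches 10% of the untreated maximum blank-corrected optical density. Its delay, D, is that time minus the time for broth given the same catalase treatment. Mark wells that never cross as over 24 hours and omit them from subtraction.

5. For every usable dose, calculate P = D(honey) − D(honey + catalase) and R = D(MGO) − D(MGO + catalase).

6. Record the peroxide share as roughly between (P − R)/D(honey) and P/D(honey). If P is no greater than R within replicate error, write that a peroxide contribution was not demonstrated. If R is negligible, the original subtraction stands.

This range is unvalidated. It assumes that delays add and that MGO acts alike in both honeys, so keep the colorimetric measurement beside it as a check. Label the remainder non-peroxide activity, since components other than MGO can contribute.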